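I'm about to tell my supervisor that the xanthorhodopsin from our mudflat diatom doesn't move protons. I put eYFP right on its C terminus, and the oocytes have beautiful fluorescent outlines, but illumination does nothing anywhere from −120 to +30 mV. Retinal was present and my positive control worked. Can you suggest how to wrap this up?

Hold that conclusion, because your eYFP could be disabling a good pump, however bright the outline. Swapping in a little epitope might do the same. Make one version with no tag. That alone could fail through weak surface delivery, so make another: replace any predicted targeting peptide with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, and separate rhodopsin from eYFP with Kir2.1's Golgi trafficking signal. This has little testing beyond one protein, so record both beside your original and control in sibling oocytes. If neither responds, report "undetermined" and try untagged protein in a different assay.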